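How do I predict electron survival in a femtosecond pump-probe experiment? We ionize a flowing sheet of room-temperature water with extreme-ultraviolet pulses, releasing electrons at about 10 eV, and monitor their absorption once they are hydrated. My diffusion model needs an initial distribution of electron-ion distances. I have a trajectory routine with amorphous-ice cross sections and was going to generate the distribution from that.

Signals like yours arise because each electron bounces through the liquid, sheds energy and hydrates some distance from its partners. Those landing farther away escape recombination more often, so survival depends strongly on elastic deflection during that flight.

Your ice tables supply too little deflection at 10 eV, even with the proper isotropic treatment. Expect exaggerated distances and survival. You could multiply the cross sections until your trace fitted, but the model would remain wrong at other energies.

Rebuild the elastic step around liquid-microjet mean free paths and their paired angular data. The cross section is 1/(nλ), where n is 33.4 nm⁻³. Select polar angles from the inverted cumulative integral of (dσ/dΩ)sin θ, with uniform azimuths.

Reports on this are mixed, so verify both photoinjection distances under 2.5 eV and the radiolysis separation, around 7–8 nm root-mean-square at 8–14 eV. If your diffusion model takes a Gaussian width, divide the root-mean-square distance by √3. Should distances remain long near 10 eV, try transient anion capture before editing elastic values, and show results both ways.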